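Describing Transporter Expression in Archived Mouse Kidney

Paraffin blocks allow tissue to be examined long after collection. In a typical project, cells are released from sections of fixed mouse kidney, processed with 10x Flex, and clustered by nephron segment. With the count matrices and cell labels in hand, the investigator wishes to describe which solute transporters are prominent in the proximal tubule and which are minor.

Examine individual probes before comparing transporters. Probes against one transcript can differ in yield by over two orders of magnitude, so a modest total may represent a single working probe.

From the raw probe matrix, obtain means across all real cells, counting zeros. Express each as a fraction of its gene's highest mean. Roughly a third may fall under 0.2, though this varies. Consider removing these and averaging the remainder per cell before normalization. Confirm that dominant probes mark the expected segments. Because the adjustment is unvalidated, check conclusions against ordinary sums.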